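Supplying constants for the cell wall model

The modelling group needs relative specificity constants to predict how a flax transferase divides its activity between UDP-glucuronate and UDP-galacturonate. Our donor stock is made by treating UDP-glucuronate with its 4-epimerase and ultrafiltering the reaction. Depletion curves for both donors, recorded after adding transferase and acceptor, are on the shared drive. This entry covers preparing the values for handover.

This stock once contained epimerase and has only been filtered. Surviving activity could drain an unused donor, putting a nonexistent reaction into the model.

1. Add fresh UDP-glucuronate to the stock and monitor epimerisation for one full assay period, because equilibrium hides activity.
2. Remove any activity by another method, retest and record new curves, because the old ones include donor exchange.
3. Match each donor's loss to its own identified product, because disappearance alone does not establish transfer.
4. Release constants only once interconversion is excluded, since they could otherwise reflect the epimerase.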